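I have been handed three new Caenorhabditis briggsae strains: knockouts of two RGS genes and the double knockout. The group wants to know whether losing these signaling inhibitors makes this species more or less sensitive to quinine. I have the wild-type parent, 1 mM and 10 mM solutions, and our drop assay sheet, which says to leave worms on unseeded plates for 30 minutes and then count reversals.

That fixed wait could decide my answer. In C. elegans, rgs-2 and rgs-3 mutants first look defective, then turn hypersensitive by about 30 minutes off food. The double needs 45–60. Even with perfectly matched waits, I could catch my strains on opposite sides of that switch.

So I will run all four strains at 10, 30, 45 and 60 minutes, staggering transfers and using fresh worms each time. I need buffer, 1 mM to reveal hypersensitivity, and 10 mM to reveal failure. I will place drops ahead of forward-moving worms and count reversals within four seconds of contact. Forty worms per condition over three days is my minimum, resolving only about 20 percentage points.

Wild-type avoidance can fade too, so I will subtract its responding fraction at each dose and time, plot the differences, and test for a genotype-by-time interaction.

The timings rest on thin evidence from another species. If a curve is still climbing at an hour, I will keep going before labeling that strain.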